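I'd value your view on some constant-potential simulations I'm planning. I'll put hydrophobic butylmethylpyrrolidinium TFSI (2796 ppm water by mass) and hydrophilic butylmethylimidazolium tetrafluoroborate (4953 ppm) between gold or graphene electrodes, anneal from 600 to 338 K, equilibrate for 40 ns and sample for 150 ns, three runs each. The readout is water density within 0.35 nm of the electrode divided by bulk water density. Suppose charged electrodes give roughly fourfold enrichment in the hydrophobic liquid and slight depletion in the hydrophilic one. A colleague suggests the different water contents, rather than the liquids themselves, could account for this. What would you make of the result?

The water starts as a mass fraction, which makes the loadings look more different than they are. The TFSI salt weighs about 422 g/mol and the tetrafluoroborate about 226 g/mol, so 2796 and 4953 ppm correspond to roughly 0.066 and 0.062 water molecules per ion pair. On that basis they are almost matched. By volume they are roughly 0.21 and 0.32 M, and dividing by bulk density removes that difference to first order.

Once in the box, water cannot escape or react in an ordinary classical simulation. It can stay bound to ions, associate with other water or move to an electrode. Concentration could distort the ratio if surface sites filled up or water clustered extensively, but clustering should be limited at one water per fifteen or sixteen ion pairs. Fourfold enrichment means about 0.85 M in the interfacial layer, or roughly 0.2 molecules per square nanometre, against about ten for a monolayer. The hydrophilic liquid holds only about 0.3 M there despite having more in its bulk. Simple saturation of the same sites could not turn a larger supply into a threefold smaller adsorbed amount.

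Water that reaches the electrodes also leaves the finite bulk. In a gap of roughly 10 nm, two enriched layers would lower the central concentration by about a fifth. Using the measured central density accounts for this, and even the nominal loading would only understate the enrichment modestly. Water beyond 0.35 nm goes uncounted, so the result applies specifically to the contact layer.

The contrast should be read as a real difference between the simulated liquids, and the water contents are very unlikely to explain it. Tetrafluoroborate-based liquid solvates water well enough to retain it, whereas the TFSI liquid gives it up more readily to a charged surface. Quoting both loadings as about 6 mol% should answer the colleague.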